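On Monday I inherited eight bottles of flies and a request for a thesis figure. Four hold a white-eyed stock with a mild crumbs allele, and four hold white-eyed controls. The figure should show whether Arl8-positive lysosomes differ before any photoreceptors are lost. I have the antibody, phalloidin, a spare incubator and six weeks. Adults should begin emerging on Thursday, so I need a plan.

My biggest decision is the lighting. A gentle 300 lux feels right for white eyes, but this phenotype needs light, probably to load lysosomes through rhodopsin turnover. Dimming risks a false negative. Constant bright light would also hide the difference by making controls cluster. I need bright days and dark nights.

1. I will set 12 hours at 2,100–2,500 lux and 12 hours of darkness at 25°C, reading the meter beside the vials. The food must contain carotenoids.
2. I will expose adults for five days. That leaves a margin, since this mutant stays intact for ten.
3. I will dissect about six hours after lights-on and process both genotypes together.
4. I will examine pilot controls first for Arl8 rows near the rhabdomere bases. Missing rows with few clusters suggest too little light. Frequent large clusters suggest too much, or a leak at night. I will adjust the lamps accordingly.
5. I will confirm intact mutant rhabdomeres with phalloidin.
6. I will outline longitudinal ommatidia in the phalloidin channel, using slices at least 1 µm apart, and detect Arl8 spots at least five standard deviations above the region's mean.
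7. I will average size and intensity per stack and divide by that experiment's control mean. Stacks from one retina are not independent, so I will count retinas. Spot number and aspect ratio will not separate these genotypes.
8. I will include siblings kept in darkness or reared without carotenoids, in which the increase should vanish.

These settings rest on one allele in one laboratory, and failure in dim light is inferred, so my pilot matters. Another mutant would need its own, since some suffer damage within ten days at 1,200–2,000 lux despite dark nights, while others show different endolysosomal defects in room light. My legend can claim altered morphology, but that will not establish impaired degradation or the cause of degeneration.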